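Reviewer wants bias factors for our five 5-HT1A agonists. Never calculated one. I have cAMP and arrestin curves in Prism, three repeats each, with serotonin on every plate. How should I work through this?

I'd calculate ΔΔlog(Emax/EC50) with serotonin as the reference. It uses the fits you already have and closely approximates the operational model when Hill slopes are near one.

Fit each experiment separately in Prism, expressing responses as a percentage of that plate's serotonin maximum. Since 5-HT1A is Gi-coupled, use inhibition of forskolin-stimulated cAMP as the response. For each curve, calculate log(Emax/EC50), with Emax as the baseline-subtracted span and EC50 in molar.

Subtract the same plate's serotonin value from each agonist's value to get Δlog(Emax/EC50), which corrects for differences in assay sensitivity. Average the three repeats within each pathway, then subtract the arrestin mean from the cAMP mean. That is ΔΔlog(Emax/EC50), and its antilog is the bias factor. For example, 0.2 in cAMP and −0.8 in arrestin gives 1.0, or tenfold bias toward cAMP relative to serotonin.

The standard error of that difference is the square root of the sum of the two squared SEMs. Keep the statistics on the log scale. A Welch t test between each compound's two sets of Δlog values gives the difference and its 95% confidence interval directly, and you can apply a Holm correction across the five tests. With three repeats, a twofold bias will rarely be convincing.

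If slopes are well away from one, fit the Black and Leff operational model and carry log(τ/KA) through the same subtractions. It is also the better choice for very weak partial agonists, or if the reviewer named it. If a compound gives no measurable arrestin curve, report its bias as not quantifiable, since weak efficacy alone can do that in an unamplified assay.

Give the reviewer a table of pEC50, Emax, Δlog and ΔΔlog values with confidence intervals. State the cell background and read time for both assays, because either can change apparent bias.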